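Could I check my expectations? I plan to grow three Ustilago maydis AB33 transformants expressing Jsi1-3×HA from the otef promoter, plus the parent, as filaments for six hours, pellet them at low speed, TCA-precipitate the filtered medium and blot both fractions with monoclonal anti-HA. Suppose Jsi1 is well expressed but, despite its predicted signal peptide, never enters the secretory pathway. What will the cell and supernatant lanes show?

I begin with the protein being made. If Jsi1 never enters the ER, it stays inside the cell with its HA tag and, being well expressed, comes down with the filaments. Its signal peptide would remain uncleaved, and it would acquire no secretory glycosylation.

The route to the medium that concerns me most is cell breakage, because TCA concentrates leaked protein just as well as secreted protein. If the supernatant lane represented a hundred times more culture than the cell lane, roughly 1% lysis could give comparable bands. But these are young, walled filaments, grown for only six hours and spun gently, so I expect very little breakage. The rear compartments they seal off are largely emptied of cytoplasm. Filtration then removes unpelleted cells before the acid could extract them. A cytosolic marker such as actin, probed in the same lanes, would show whether leakage matters at that loading.

I also consider unconventional export, which Ustilago uses for the chitinase Cts1. That is a selective route, though, and nothing here suggests that Jsi1 would use it, so I would not expect stranded cytosolic protein to escape that way.

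I expect a clear HA band in the cell lanes of all three transformants, near the predicted size of the tagged precursor and perhaps varying in strength. Their supernatant lanes should be blank, or show at most a trace on long exposure. The parent should have no specific band in either fraction.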